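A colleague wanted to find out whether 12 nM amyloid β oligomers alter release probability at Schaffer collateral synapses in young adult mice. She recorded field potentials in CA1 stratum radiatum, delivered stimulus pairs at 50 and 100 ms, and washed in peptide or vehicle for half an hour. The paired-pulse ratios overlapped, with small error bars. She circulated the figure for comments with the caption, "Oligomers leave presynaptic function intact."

The caption goes beyond the data. For now it should read, "The paired-pulse ratio (PPR) was unchanged, which does not exclude altered release." Doses around hers can enhance release, whereas about 400 nM can suppress it.

More release ought to lower PPR. However, if oligomers desensitize AMPA receptors at rest, the first pulse may cause less additional desensitization, lifting PPR and cancelling the fall. Small error bars offer no protection against such a bias. This mechanism is unreplicated, and labs get mixed answers on whether desensitization normally lowers PPR, so she needs to examine her own slices.

Her priority is FM1-43 unloading or pHluorin imaging with peptide and vehicle, which measures release without relying on receptors. These recordings would then provide support:

1. Apply 100 µM cyclothiazide to both groups to block desensitization, with equal solvent and exposure time. Keep time-matched slices without it to separate its effect from drift.
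2. Wait at least 10 minutes for stable responses, watching for population spikes as they grow.
3. Collect baseline pairs at several intervals, including 25 and 50 ms.
4. Add oligomers or vehicle with cyclothiazide still present, and record again after 30 minutes.
5. Divide the mean second slope by the mean first slope, and compare the change in this PPR between groups. A decrease with a bigger first response suggests more release, and the opposite suggests less.
6. In separate slices, add cyclothiazide after oligomers or vehicle. Estimate the bias as ΔPPR(vehicle) − ΔPPR(oligomers), where Δ is the change cyclothiazide causes, and test that interaction directly.

Masking predicts a positive value, with controls gaining PPR and growing slightly while treated slices grow more with little PPR change. If control PPR fails to rise, her data do not support that explanation.

Cyclothiazide can itself alter release and inhibition, so imaging should carry more weight in any disagreement. If release does increase, blocking CaV2.1 channels should prevent it, provided they are the driver.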